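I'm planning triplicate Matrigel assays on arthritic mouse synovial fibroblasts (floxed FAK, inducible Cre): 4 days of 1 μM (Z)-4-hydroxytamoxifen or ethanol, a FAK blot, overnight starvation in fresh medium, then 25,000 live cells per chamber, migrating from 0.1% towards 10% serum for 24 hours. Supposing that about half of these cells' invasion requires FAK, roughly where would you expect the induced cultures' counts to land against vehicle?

I'd expect roughly half the vehicle count, perhaps 50–65% if some cells escape deletion or retain FAK protein. For example, losing FAK in 80% of cells would leave about 60% of the invasion. Could hydroxytamoxifen itself be slowing them? It would push in the same direction, but its general toxicity mostly appears at several micromolar and above, and you're using 1 μM. The cells also spend a night in fresh medium before the assay, and you load equal live numbers, so any lingering effect should be small beside a twofold drop. If the blot shows FAK nearly gone, 200 cells in a vehicle count should become about 100–120.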